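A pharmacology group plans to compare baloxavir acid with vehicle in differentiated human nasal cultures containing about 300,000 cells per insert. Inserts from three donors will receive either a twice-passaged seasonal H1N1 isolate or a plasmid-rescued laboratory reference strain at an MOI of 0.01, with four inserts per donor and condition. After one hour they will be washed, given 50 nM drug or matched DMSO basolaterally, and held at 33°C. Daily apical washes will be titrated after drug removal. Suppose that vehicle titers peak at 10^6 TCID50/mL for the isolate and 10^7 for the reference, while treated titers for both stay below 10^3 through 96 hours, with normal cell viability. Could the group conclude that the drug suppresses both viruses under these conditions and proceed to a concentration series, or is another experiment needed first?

The main way to get a falsely low titer here is for baloxavir to cross the epithelium, enter the apical wash and inhibit the virus again in the titration cells. However, drug is removed before titration, so infectious particles released by the cultures should be free to register. A damaged epithelium would also yield little virus, but viability is normal, and the matched DMSO cultures support vigorous growth.

An MOI of 0.01 delivers about 3,000 infectious units per insert, making chance failure of infection implausible across four inserts from each of three donors. The virus enters cells before treatment begins, so both arms start alike. It then needs repeated rounds of cap snatching and transcription to spread, in cells supplied from below with an endonuclease inhibitor that requires no metabolic activation. Strong suppression at 50 nM fits the drug's typical low nanomolar potency. Any inoculum surviving the wash would raise early treated titers and understate the effect, while daily sampling makes a large missed peak within 96 hours unlikely.

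The viruses differ in history and in growth at 33°C, and two passages could have selected some variants in the isolate. Each is compared with its own vehicle control, however, and both grow well enough to reveal inhibition. Peak titers fall more than a thousandfold for the isolate and more than ten thousandfold for the reference. These lower bounds cannot rank susceptibility or demonstrate eradication, but the proposed conclusion requires neither.

The group can conclude with high confidence that 50 nM baloxavir acid suppresses both viruses through 96 hours under these conditions, and should proceed directly to the concentration series.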